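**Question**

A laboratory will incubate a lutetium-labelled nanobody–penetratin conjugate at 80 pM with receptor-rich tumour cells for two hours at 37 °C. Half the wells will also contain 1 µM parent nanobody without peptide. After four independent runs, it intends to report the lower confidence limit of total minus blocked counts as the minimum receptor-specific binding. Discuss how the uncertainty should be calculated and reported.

**Model answer**

The analysis equates what one inhibitor removes, at one dose, with what its target contributes. If the inhibitor also suppresses a second source of the response, that loss is included, and no confidence interval will reveal it. In sea urchin embryos, for example, a little too much of the BMP inhibitor Smad6 also suppresses Nodal signalling, probably through related machinery, exaggerating BMP's apparent role in tissue patterning.

The second source here is receptor-independent binding. Any of it displaced by the parent nanobody inflates the estimate. Incomplete competition at the receptor deflates it, but the two biases need not cancel, so the claimed minimum could exceed the truth.

Peptide-free nanobody can in fact reduce a penetratin conjugate's binding to nominally receptor-negative cells, although the reason is unsettled. Each run should therefore include such cells, preferably a matched knockout, with and without blocker. Express counts as percentages of added activity for equal cell amounts, and calculate:

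Specific binding = (total − blocked) on positive cells − (total − blocked) on negative cells.

The interval must reflect error in all four terms, and the correction should be described as unvalidated. If negative cells are unavailable, the result should be reported only as “blockable binding”, with no claim to a minimum.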